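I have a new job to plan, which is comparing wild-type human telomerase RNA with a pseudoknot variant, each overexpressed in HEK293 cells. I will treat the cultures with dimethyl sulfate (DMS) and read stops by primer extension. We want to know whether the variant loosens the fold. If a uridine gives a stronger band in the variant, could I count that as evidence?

I can't count it yet. Reproducible U stops in this RNA often sit on pseudouridines, likely because DMS reacts with them more easily. I could end up describing a modified base as a loosened helix. Simply deleting the band would lose the clue as well. Since results differ between labs, I need my own evidence for both constructs.

I'll run three independent probings with untreated lanes and note which uridines consistently rise above background. I'll also save RNA from cultures that get no DMS for mapping with the carbodiimide CMCT, followed by alkaline stripping and primer extension. Each construct needs three lanes: cellular RNA plus CMCT, cellular RNA minus CMCT, and its unmodified transcript plus CMCT.

A stop in the first lane alone means probable pseudouridine. If it shows in either of the others, I can't assign it. If there's no stop, local environment is worth considering.

For now, I'll judge the pseudoknot from A and C and plot the U stops as possible pseudouridines awaiting those lanes.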